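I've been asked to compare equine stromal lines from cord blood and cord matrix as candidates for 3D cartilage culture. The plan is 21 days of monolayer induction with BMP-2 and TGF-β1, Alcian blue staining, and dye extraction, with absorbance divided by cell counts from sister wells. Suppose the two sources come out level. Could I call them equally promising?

Unequal growth is the obvious objection, but the cell counts cover that. What bothers me more is that everything holding dye ends up in one tube, under one name. Whenever several things feed a reading, the named one collects credit for the rest. Apple polyphenol extracts are like this: they also contain a protein, probably surviving in part through unusual stability, and the protein fraction inhibits an enzyme whose inhibition is credited to polyphenols.

My extract would combine dye from matrix with dye from the cells themselves, and dividing by cell number leaves them combined. A tie could therefore disguise a source that deposits almost nothing.

So I couldn't call them equal. Lines that make little cartilage in 3D can match good ones for colour while holding it intracellularly. I'll photograph coded wells in brightfield and phase contrast first, since extraction erases location. Each field gets classed as unstained, intracellular, extracellular or mixed. Only lines with reproducibly more blue matrix than their uninduced controls will go forward.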